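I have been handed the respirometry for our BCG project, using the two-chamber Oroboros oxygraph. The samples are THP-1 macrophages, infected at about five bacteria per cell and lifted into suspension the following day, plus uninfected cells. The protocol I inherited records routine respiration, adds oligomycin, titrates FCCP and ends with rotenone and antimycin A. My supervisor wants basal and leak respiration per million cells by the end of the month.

I should run one chamber without any FCCP and take the residual oxygen consumption from there. The inherited protocol assumes that whatever remains at the end was present all along. Yet heavily infected macrophages can increase their oxygen use after an uncoupler followed by respiratory inhibitors, sometimes beyond the starting rate. I would then subtract too much and report exaggerated suppression, or even negative respiration. Changing instruments does not remove that assumption.

I will wash off free bacteria and check the last wash for oxygen uptake, though I expect that to matter less. Then I will divide each suspension between the chambers, record routine flux and add oligomycin to both. Whenever one gets FCCP, the other gets an equal volume of solvent. Both receive rotenone and antimycin A together. Uninfected cells need their own pairs, since infection may lift the background by itself. I will aim for about six pairs per condition, alternating chambers.

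With flux expressed per million cells, my background is the mean of the lowest stable final rates in that condition's solvent chambers. Basal respiration is routine flux just before oligomycin minus this background. Leak is the oligomycin low point minus the same number. ATP-linked respiration is routine flux minus that low point and needs no correction.

I cannot know the background at the FCCP peak. I will therefore work out maximal respiration with each chamber's residual and note whether the interpretation shifts. Peak minus routine flux also deserves caution.

Paired traces should match until the titration, and leak should sit between zero and basal. If the endings match too, the inherited calculation will do. Any older run that ends above its starting rate needs repeating without FCCP.

The evidence is slim, and the suspected NADPH oxidase burst is unconfirmed. My first pairs will show whether the rise happens in stirred suspensions.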